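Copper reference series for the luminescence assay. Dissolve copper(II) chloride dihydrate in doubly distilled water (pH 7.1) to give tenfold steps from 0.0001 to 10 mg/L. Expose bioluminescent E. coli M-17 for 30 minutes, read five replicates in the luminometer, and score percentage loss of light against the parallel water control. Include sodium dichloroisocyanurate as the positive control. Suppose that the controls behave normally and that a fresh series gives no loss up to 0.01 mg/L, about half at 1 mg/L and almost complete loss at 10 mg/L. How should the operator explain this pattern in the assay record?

Bacterial luciferase needs reduced flavin, aldehyde and oxygen, so light output depends on active metabolism and falls quickly when cells are injured. Copper ions bind protein thiols, damage iron-sulfur enzymes and membranes, and disrupt respiration. In distilled water there is little to complex the copper, so low concentrations are effective.

Copper(II) also hydrolyses slightly, which raises the question of whether acidification of the unbuffered water could dim the cells. The amounts are too small for that. The top concentration, 10 mg/L of the dihydrate, is only about 60 µM and would bring the pH to roughly 6. At 1 mg/L, where half the light is already lost, the shift would be only a few tenths of a unit. E. coli maintains its internal pH well over this range, so acidity cannot reasonably account for losses of this size.

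The record should read: "Copper(II) chloride caused concentration-dependent inhibition of luminescence in E. coli M-17 after 30 minutes, attributable to copper ion toxicity. No inhibition was detected up to 0.01 mg/L, inhibition was about 50% at 1 mg/L, and it was almost complete at 10 mg/L. The EC50 is approximately 1 mg/L as the dihydrate, equivalent to about 0.4 mg/L copper or 6 µM, with precision limited by the tenfold spacing. The water and sodium dichloroisocyanurate controls performed normally, and the series is accepted as a valid copper reference."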